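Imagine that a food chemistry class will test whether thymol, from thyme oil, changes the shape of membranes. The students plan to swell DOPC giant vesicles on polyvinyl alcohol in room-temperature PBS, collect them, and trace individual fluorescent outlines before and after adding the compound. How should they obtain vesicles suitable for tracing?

At physiological salt, DOPC grows on this gel as crowded, attached hemispheres, whereas low-salt Tris gives separate spheres.

**1. Why not tap the vesicles loose?**
Tapping frees singles in low-salt Tris, but in PBS it releases packed clusters, obscuring individual outlines.

**2. Would brief sonication be better?**
No. Even a few seconds increases defects, which could be mistaken for effects of thymol.

**3. What should the class do?**
Use a light lipid coating, about 1.3 µg/cm². After swelling, free single vesicles by gently pipetting 200 µl of buffer up and down just above it.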